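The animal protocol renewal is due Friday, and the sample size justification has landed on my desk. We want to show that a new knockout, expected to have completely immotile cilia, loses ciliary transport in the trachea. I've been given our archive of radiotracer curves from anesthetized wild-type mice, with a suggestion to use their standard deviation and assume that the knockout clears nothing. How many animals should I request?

Before calculating anything, I need an effect size that matches the assay. Those archived mice were breathing, and exhaled air can keep an immotile mutant clearing at about 80% of normal. I'd be planning for total loss and facing a deficit of about a fifth. At equal variance, that takes roughly 25 times as many animals. Subtracting an airflow baseline wouldn't rescue it, since controls get little extra from airflow.

I'll specify ketamine/xylazine overdose, confirmation of death, and immediate tracer deposition and imaging, with bodies level at 37°C. Both genotypes get this treatment, and the endpoint is the initial slope, usually over five minutes. Controls should keep most of their clearance, so a deficit near 100% becomes reasonable.

For 80% power at a two-sided 5% level, n per group is about 16 × (SD/difference)², which I'll refine with a t-based calculation for small groups. The SD must come from a postmortem pilot. Because the masking isn't seen consistently across labs, that pilot should also compare live and euthanized mice, both normal and known immotile.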